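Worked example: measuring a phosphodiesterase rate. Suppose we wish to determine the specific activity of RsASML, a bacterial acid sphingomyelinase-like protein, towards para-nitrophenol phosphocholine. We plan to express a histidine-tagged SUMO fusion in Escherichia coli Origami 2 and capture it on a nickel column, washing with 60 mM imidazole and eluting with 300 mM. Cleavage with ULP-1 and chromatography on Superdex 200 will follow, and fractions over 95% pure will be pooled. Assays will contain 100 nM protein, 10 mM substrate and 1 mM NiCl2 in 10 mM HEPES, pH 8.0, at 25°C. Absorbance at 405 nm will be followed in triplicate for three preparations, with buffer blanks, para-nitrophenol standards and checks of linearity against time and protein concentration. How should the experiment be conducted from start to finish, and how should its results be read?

Let's ask what our reaction contains that the blank lacks. Besides RsASML, it holds up to 5 nM or so of host protein. Could that supply the activity? A contaminant at 1% would need a hundred times the apparent turnover, on a phosphocholine diester that ordinary phosphatases handle poorly, after surviving a stringent nickel wash and gel filtration. That is unlikely unless the signal is barely detectable. Activity tracking the RsASML peak, or an active-site mutant, would offer confirmation.

Next, we compare reactions with standards. Only ionised para-nitrophenol is yellow, and about 88% is ionised at pH 8.0, but this cancels when standards share the assay buffer. Releasing tens of micromolar product barely shifts 10 mM HEPES. Likewise, blanks containing substrate and nickel remove nonenzymatic hydrolysis.

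So we proceed as planned. We express, capture, wash, elute and cleave, then use Superdex 200 to remove SUMO and imidazole, pool the pure fractions and measure their concentration. We check the pH with substrate present, equilibrate at 25°C, start with enzyme and take early slopes that scale with protein concentration. Subtracting the blank and dividing by the standard-curve slope gives product concentration per minute. Multiplying by volume and dividing by enzyme mass gives μmol/min/mg, which we report as the mean and spread of three preparations. For illustration, 6 μM per minute at 100 nM means one turnover per second. We read this as RsASML's specific activity under these conditions, while kcat would require a substrate titration.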